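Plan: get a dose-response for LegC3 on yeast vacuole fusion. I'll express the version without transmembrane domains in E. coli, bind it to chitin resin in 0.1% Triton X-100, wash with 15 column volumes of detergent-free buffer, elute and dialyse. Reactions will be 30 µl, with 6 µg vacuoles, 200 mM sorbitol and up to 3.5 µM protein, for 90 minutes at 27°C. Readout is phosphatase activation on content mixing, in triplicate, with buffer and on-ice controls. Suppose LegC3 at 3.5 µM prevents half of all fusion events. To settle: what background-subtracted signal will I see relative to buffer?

Your signal comes from pro-phosphatase being activated when it meets protease from the partner vacuole, so it should track content mixing approximately in proportion once the on-ice background is subtracted.

The main way to lose extra signal would be for the protein preparation to rupture vacuoles, particularly through Triton carryover. However, 0.1% Triton would need to persist at roughly a tenth of its starting concentration in the reaction to cause substantial lysis. Fifteen column volumes of detergent-free wash should reduce it far below that, before further dilution into the assay. Dialysis removes Triton poorly, but the wash does the work, and without its transmembrane domains LegC3 has little capacity to carry detergent along or insert into membranes. Osmotic rupture is also unlikely with dialysed protein in reactions held at 200 mM sorbitol.

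Repeated fusion could make the readout slightly nonlinear, since later events may join vacuoles whose reporter is already activated. That would need many rounds to matter much, and these reactions typically support only a limited number.

You should therefore see about 50% of the buffer control's background-subtracted signal at 3.5 µM LegC3, calculated as (LegC3 − ice)/(buffer − ice), which puts that dose near the midpoint of your curve.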